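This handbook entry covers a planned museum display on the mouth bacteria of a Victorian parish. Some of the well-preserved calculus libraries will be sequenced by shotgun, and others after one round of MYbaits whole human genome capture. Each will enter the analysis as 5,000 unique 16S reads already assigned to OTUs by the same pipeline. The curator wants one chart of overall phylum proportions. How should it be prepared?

At equal assigned depth, captured and shotgun calculus give similar overall phylum proportions. Capture causes trouble when usable reads are predicted from apparent 16S counts, because the workflow roughly halves the fraction assigned to OTUs without reducing the 16S proportion. This job starts from equal numbers of assigned reads and asks only about phyla, so the usual procedure applies.

1. Load the 5,000 assigned reads for each sample. The depths already match, so no further subsampling is needed.
2. Sum the OTU counts within each phylum. This is the rank at which the two preparations are known to agree broadly, whereas finer ranks would need their own check.
3. Divide each phylum total by 5,000. Unassigned reads are outside this denominator, so they cannot dilute the proportions.
4. Record each library's preparation in the chart's notes, so that others can trace the data.
5. Plot captured and shotgun samples together, with no correction factor or additional sequencing, because both describe broad community structure. Send that chart to the curator.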